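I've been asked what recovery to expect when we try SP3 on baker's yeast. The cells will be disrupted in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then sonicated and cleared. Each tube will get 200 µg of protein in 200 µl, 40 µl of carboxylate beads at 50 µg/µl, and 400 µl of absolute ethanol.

My instinct is to reckon from charge and solubility, but everything I know about those concerns molecules in water, mostly folded ones. When a process destroys the state in which a property was measured, that property may stop predicting anything.

These proteins will be denatured and sitting in about 63% ethanol. The solvent probably weakens the SDS coat and clumps them onto the beads, while all that MES screens the remaining charge. If I argued from repulsion, I'd likely announce that most of the protein will be lost, and have us redesign a workable buffer.

What is established is that this mixture, left at pH 6.0, allows over 90% capture of albumin and good binding of mammalian lysates, and that the N-ethylmaleimide does little to peptide yield. Yeast is an extrapolation, so I'll quote roughly 90% as provisional, and warn that final peptide yield may be nearer half. We'll run one tube without raising the pH and compare its supernatant with a dilution series of the input on a gel. If the loss is within 10–20%, the remaining lysates go straight onto the beads.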